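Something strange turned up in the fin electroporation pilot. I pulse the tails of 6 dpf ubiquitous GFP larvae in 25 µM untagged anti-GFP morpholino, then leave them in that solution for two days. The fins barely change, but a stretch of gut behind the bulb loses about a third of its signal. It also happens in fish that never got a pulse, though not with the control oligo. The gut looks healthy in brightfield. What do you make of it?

The larvae are most likely drinking the morpholino, giving you real knockdown in the gut. They swallow medium at this age, and specialized enterocytes in the mid-intestine behind the bulb take it up by pinocytosis. Enough ordinary morpholino reaches the cytoplasm there to give partial knockdown without a pulse or carrier. That fits the location and sequence dependence. GFP is stable, so losing a third in two days could understate the block.

To confirm it, soak unpulsed larvae in 0, 5, 20 and 50 µM for 48 hours, with about fifteen per group and matched control oligo. Measure the gut wall blind, subtracting background, relative to the bulb or muscle. In some fish, add red fluorescent dextran to see whether the uptake zone matches the dim stretch. Keep the oligo untagged, since fluorescein would mask the dimming.

The main alternative is toxicity peculiar to that oligo, which brightfield could miss. An unrelated red reporter should stay unchanged, and a five-base mismatch oligo should do little.

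You can use the same route for genes expressed in that segment. Start with 20 µM at 6 dpf for 24 to 48 hours, and keep it in the water through any assay, as the effect may not survive washout. Efficacy needs checking for each target, for example with a validated splice blocker and RT-PCR on dissected segments. If it is weak, gavage will show whether more oligo helps.

The fins probably aren't taking up enough, so try injecting tagged oligo locally just before pulsing.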